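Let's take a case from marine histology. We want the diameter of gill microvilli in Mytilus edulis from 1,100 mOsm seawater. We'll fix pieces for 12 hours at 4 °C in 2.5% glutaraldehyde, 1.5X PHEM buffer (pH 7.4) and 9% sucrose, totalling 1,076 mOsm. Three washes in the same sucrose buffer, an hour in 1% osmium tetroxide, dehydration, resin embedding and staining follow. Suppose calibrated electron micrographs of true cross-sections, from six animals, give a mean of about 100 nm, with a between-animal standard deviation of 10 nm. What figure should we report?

We should report a microvillus diameter of about 100 ± 10 nm (mean ± standard deviation, six animals), measured in fixed, resin-embedded tissue. The animal is our unit of replication, so the standard error is about 4 nm and the 95% confidence interval is roughly 90–110 nm.

Could making up the osmolarity with sucrose instead of salts have altered the diameter? It would have to draw substantial water from the cells or disturb the microvillar cytoskeleton. Sucrose is uncharged, largely stays outside cells and does not react appreciably with glutaraldehyde, which is why it is routinely used to balance fixatives. Our mixture is within about 2% of the seawater osmolarity, and the sucrose protects against the swelling that a dilute buffer would cause. Each microvillus is also supported by an actin bundle, which PHEM preserves well and glutaraldehyde quickly cross-links. We have no reason to apply a correction.

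Calibration and true cross-sections take care of scale and oblique cutting, and 100 nm is a typical diameter for a microvillus.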